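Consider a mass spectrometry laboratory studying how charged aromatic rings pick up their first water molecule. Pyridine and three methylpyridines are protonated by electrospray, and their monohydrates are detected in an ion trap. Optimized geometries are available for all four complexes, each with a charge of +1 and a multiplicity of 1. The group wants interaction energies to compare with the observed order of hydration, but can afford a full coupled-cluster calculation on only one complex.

Take the reference interaction energy from ordinary restricted Hartree–Fock (RHF), and use the same determinant for dispersion. This is the usual form of HFLD, which adds London dispersion from local coupled-cluster theory to Hartree–Fock.

The reference needs more thought when a fragment has unpaired electrons. For an aromatic radical cation, only the dispersion step requires a restricted determinant, and unrestricted Hartree–Fock (UHF) is the better default for the reference energy unless strong spin contamination is found. Protonation, however, creates no unpaired electron. These ions, water and their complexes are all closed-shell singlets, so there is no open-shell reference to choose. The calculation proceeds as follows.

1. Run RHF on each complex and both fragments. Keep the fragments at their geometries in the complex and use the full basis of the complex, which supplies the counterpoise correction.
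2. Compute the HFLD dispersion energy between the fragments. For high accuracy, use TightPNO with TCutPNO = 10⁻⁸.
3. Extrapolate from aug-cc-pVTZ and aug-cc-pVQZ, checking that virtual orbital localization succeeds with these diffuse functions. Do not extrapolate the pair natural orbital space, because HFLD does not converge smoothly with it.
4. Form ΔE_int = E_RHF(complex) − E_RHF(ion) − E_RHF(water) + E_disp.
5. Spend the one coupled-cluster calculation on a DLPNO-CCSD(T) check of a representative complex, including a local energy decomposition.

The last step matters because HFLD relies on the omitted nondispersive correlation and triples contributions roughly cancelling. If the decomposition reveals a large nondispersive term, the series needs the full method.

A cheaper option is NormalPNO with TCutPairs = 10⁻⁵ and def2-TZVP(-f), which typically adds a few tenths of a kcal/mol of error. Energy differences can suffer more, so the tighter settings are preferable for ranking ions as similar as these.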